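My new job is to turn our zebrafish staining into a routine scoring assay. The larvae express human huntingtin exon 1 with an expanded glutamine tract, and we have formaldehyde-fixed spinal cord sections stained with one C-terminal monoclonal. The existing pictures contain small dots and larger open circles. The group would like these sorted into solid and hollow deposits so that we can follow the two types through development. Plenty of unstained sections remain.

Before I define those classes, I need to know whether "hollow" describes the deposit or just this antibody's view of it. C-terminal clones favor rims, and a clone against the uninterrupted proline repeats might light up the same circles throughout.

So I need both antibodies on one section, raised in different species, with nontransgenic siblings as controls. I'll leave retrieval out because it might erase the difference I am looking for. I should order several repeat clones, as success in someone else's material does not guarantee success in ours.

For anything visible in either channel, I'll trace intensity through the middle and enter ringed, filled or unlabeled under each antibody. A circle that fills in the second channel is not hollow, and is unlikely to exclude antibodies generally. I would describe it as having different epitope availability inside and outside. If nothing fills, I still can't choose among poor access, hidden epitopes and lost epitopes.

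These tendencies rest on limited imaging in mammalian material, so I'll pilot this at each larval stage before naming any categories.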